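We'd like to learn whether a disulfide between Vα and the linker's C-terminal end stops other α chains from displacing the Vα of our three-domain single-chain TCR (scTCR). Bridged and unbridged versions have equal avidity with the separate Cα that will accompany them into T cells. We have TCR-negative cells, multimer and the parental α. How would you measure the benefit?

One might fear that the bridge damages recognition, but equal avidity answers that. Look instead at testing a safeguard in cells stripped of competing partners, using a signal with more than one source. Unopposed interactions are exaggerated, and a route that the safeguard never blocks can conceal its success. A lone α will probably rescue both versions, because it can lend its Cα without displacing anything. You could wrongly decide that the bridge is useless.

Put the same silencing CDR3α point mutation into both. With Cα, each should reach the surface yet fail to bind multimer. Then add intact parental α, so that restored binding specifically reports Vα replacement.

Compare that binding with Cα and a nonparental full-length β from another Vβ family added, separately and together. A useful bridge should reduce whatever replacement survives competition, even though Cα borrowing may continue. The evidence for this fix is limited, so confirm in primary T cells, against silenced scTCR plus Cα, before keeping or rejecting either design.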